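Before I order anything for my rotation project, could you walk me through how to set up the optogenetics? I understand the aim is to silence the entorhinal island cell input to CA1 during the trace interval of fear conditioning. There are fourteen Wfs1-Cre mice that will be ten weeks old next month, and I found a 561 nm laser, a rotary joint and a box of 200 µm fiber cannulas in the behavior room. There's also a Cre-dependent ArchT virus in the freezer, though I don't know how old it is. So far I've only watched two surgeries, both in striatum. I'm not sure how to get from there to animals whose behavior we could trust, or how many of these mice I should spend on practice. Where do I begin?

Begin with targeting practice and a virus test, because medial entorhinal cortex is much harder to hit than striatum. Confirm you're on the animal protocol, and have an experienced surgeon supervise dye injections in four to six surplus mice or cadavers. Then spend two Cre mice on the virus, leaving twelve.

Start around AP -4.85, ML ±3.45 and DV -3.3 mm from bregma, adjusting from your dye results. Inject about 200 nl per side at 50 to 100 nl/min and wait ten minutes before withdrawing. At three to four weeks, look for patches of layer II cells and a thin axon band in CA1 stratum lacunosum. CA1 pyramidal cells also express Wfs1, so check that they're unlabeled. Virus kept at -80 °C lasts years, but replace it if well-placed injections look weak.

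You'll need a matched Cre-dependent fluorophore-only virus and, unless the lab has them, a splitter, patch cords, sleeves, a power meter and laser goggles. Your laser suits ArchT. Inject bilaterally, implant fibers just above the CA1 axon band seen in your test mice, and allow at least four weeks. Aim for about 10 mW per tip, measuring each cannula before implanting, and use black cement so the light isn't a cue.

Habituate the mice to tethering for several days. A reasonable protocol is three trials of a 20 second tone, 20 second trace and 2 second shock, with the conditioning software triggering continuous light during the trace. Ramp it off to limit rebound. Test the tone in a new context the next day, and score freezing and placements blind.

Read Kitamura and colleagues (Science, 2014) first. Silencing this input increased freezing, so try a mild shock, around 0.4 to 0.5 mA, in spare mice to avoid a ceiling.

Six per group is only a pilot, so start breeding toward about twelve per group now. If you do replace the virus, consider Jaws or eNpHR3.0, since prolonged ArchT illumination at terminals can increase spontaneous release.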